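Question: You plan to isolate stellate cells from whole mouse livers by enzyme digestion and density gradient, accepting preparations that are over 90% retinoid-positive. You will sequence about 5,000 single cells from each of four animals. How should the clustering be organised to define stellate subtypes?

Model answer: The analysis inherits a population defined by one trait. Unrelated types sharing that trait will inflate the population and lend it their properties. Similarly, counting a microbial pathway by a single gene can exaggerate its abundance, probably because DNA fragments from other genes also match.

Here the trait is retinoid, and the liver's mesothelial covering enters the digest. If those cells co-purify, they could be announced as a new stellate subtype.

For liver this is only a suspicion. Mouse pancreatic preparations, on limited evidence, can be about one-third mesothelial despite passing the retinoid check, and call for added SCA1 selection, which cannot be assumed to suit liver. Therefore stain an aliquot for mesothelial GPM6A, and cluster in two rounds. First identify any Msln/Upk1b-positive, Dpt-negative clusters as mesothelial. Then remove them and recluster before naming subtypes.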